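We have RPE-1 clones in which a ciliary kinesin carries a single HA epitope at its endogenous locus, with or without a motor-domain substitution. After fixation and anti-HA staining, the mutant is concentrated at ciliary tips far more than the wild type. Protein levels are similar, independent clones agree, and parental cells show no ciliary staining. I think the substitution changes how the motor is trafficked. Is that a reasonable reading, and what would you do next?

Yes, that is reasonable. Accumulation seen only in a mutant can be misleading when it carries a self-associating fluorescent protein, especially if overproduced, and then I would ask for an unrelated monomeric tag first. Your motor has only a small epitope and is made from its own locus. That concern does not apply, so go straight to the trafficking question.

Trace cilia using an axonemal stain, with a basal body marker to orient them. Measure mean HA intensity at the tip and along the shaft, subtract nearby background from each, and divide tip by shaft. Compare genotypes using clone averages as replicates.

Next, co-stain for a transport component such as IFT88. If it also builds up at mutant tips, suspect a broader defect in turnaround or return, and check by filming a transport marker and measuring train speeds and frequencies on kymographs. If its distribution and movement are normal, concentrate on the kinesin itself, asking whether more is delivered, whether it binds more tightly at the tip, or whether it is retrieved less efficiently.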